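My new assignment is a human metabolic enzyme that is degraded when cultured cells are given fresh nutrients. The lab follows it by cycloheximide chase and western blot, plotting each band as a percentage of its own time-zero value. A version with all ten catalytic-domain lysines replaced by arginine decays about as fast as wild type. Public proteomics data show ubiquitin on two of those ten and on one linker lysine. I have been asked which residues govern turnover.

A fading band reports loss by every route at once. The ten-site mutant could have escaped the regulated route while its many substitutions opened another, and the curve would look ordinary. So I cannot cross off the catalytic domain, and repeating the chase would not change that.

Our plots also hide something I need, because setting every first lane to 100% erases differences in starting amount. I will run mutant and wild type side by side before adding nutrients, with matched expression conditions and loading. A weak mutant band would make its decay especially hard to interpret, though an equal band would not prove the substitutions harmless.

The most useful step is to build four constructs from wild type: one for each reported ubiquitination site, and one combining the three. I will chase these in independent experiments. If the combination lasts longer, I will test its strongest candidate against the remaining pair. I don't know how often extra substitutions conceal stabilization, but a long-lived catalytic-domain single would demonstrate it for this enzyme.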